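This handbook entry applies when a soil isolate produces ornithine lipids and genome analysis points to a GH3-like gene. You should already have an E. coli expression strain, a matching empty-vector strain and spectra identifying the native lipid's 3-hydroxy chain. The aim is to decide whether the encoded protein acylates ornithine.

1. Begin with cell-free extracts of both strains at about 1.5 mg/mL protein, because intact cells can yield nothing even when the enzyme works.
2. Prepare palmitate and the native hydroxy acid separately, because the hydroxy acid alone may give a barely visible signal. Dry 10 µL of each 200 mM stock with 100 µL of 0.1% Triton X-100, then sonicate in Tris for 20 minutes to disperse it.
3. Add 100 µL extract and bring to 200 µL with final concentrations of 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂ and 1 mM ornithine. ATP and magnesium support adenylation. The ornithine concentration is an untested starting point.
4. Incubate at 30°C for 30–60 minutes. Stop with 500 µL methanol and 250 µL chloroform, finish a Bligh–Dyer extraction, and pool replicate organic phases to strengthen the LC-MS signal.
5. Exclude background by requiring no product with empty vector and a sharp drop without ATP, magnesium or fatty acid.
6. Vary chain length, because these conditions derive from a single enzyme.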